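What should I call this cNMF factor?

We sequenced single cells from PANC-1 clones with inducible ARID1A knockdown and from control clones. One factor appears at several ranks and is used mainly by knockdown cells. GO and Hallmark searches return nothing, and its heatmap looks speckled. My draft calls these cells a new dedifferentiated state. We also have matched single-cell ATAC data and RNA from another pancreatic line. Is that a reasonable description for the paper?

That name would claim a shared state for cells that may barely resemble each other. When cells derepress different subsets of genes, NMF can bundle the subsets into one factor. Dismissing it as residual could equally lose your main knockdown response.

Start from a joint fit of both arms, normalizing usage to total one per cell. Verify the increase with knockdown and check that baseline identity has its own factor.

Next, measure coherence for each factor using its top 20 genes and the top 5% of cells that use it at all. Subsample up to 100 cells 200 times, taking median cell-cell and gene-gene Pearson correlations. Compare with something coherent, such as interferon. Repeat the gene correlations across usage bins with equal cell numbers. Variability stays incoherent even where usage peaks.

Then calculate each clone's dispersion as median distance to its centroid in 30 PCs, requiring at least 20 cells. Take the Spearman correlation with median usage.

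Above all, calibrate those numbers. Using 1,500 variable genes plus this factor's top 50, permute each gene independently across cells and refit at your chosen rank. Do this 30 times. Score all null factors for cell similarity and correlation with your unshuffled dispersions. P is (1 + null values at least as extreme)/(1 + null factors). Variability predicts similarity below the null and dispersion correlation above it, even if that correlation is modest.

Depth can still fool you, so confirm the associations after depth matching and within the knockdown arm. Correlate every factor's clone usage with median ATAC peak entropy across cells, using well-detected regulatory peaks, and see whether yours stands out positively. In your other line, look for these properties without requiring the same genes.

If everything agrees, write "signature-poor axis of transcriptional variability." If it follows quality metrics, call it technical. Otherwise, leave it unresolved. The evidence covers only ARID1A in some pancreatic lines and does not establish that variability drives adaptation.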